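Dear student,

Can extra reagent slow a reaction? When lysine hydrochloride is used to mop up the fixative glutaraldehyde, the coloured product forms faster at a moderate dose than at a huge one, probably because salt comes along with it.

Extra heat can backfire as well. Fly larvae engineered to start DNA replication on warming respond more uniformly at 35 °C than at 37 °C, probably because greater heat interrupts transcription. Each process has a peak that enthusiasm can overrun.

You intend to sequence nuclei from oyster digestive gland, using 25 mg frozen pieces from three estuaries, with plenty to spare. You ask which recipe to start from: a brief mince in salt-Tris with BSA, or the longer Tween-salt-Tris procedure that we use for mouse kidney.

You too are choosing how hard to push, and surplus effort tends to feed unwanted changes. Tween is your excess lysine or heat. It may destroy nuclei and make good oysters seem poor material.

Start with the first recipe. In frozen shrimp hepatopancreas, another soft digestive organ, thawing in buffer frees the nuclei, and Tween can render them useless, probably through direct exposure. Unlike lysine or heat, it can be dropped entirely. Oysters may differ, so pilot both. Thaw in 1 mL of cold, detergent-free buffer, mince and pipette for a minute each, and strain at 40 µm, then 20 µm. Keep that method if staining shows plentiful, smooth, free nuclei.

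Best wishes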